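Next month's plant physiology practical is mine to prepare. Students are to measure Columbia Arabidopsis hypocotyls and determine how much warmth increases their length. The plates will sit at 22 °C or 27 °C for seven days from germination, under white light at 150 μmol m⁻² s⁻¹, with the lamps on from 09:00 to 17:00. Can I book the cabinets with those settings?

Light that strong would worry me if it ran all day and night, or in long days. Under those regimes, seedlings that are warm from the outset end up scarcely taller than cool ones. But nine to five is an 8-hour day, and in short days Columbia responds strongly even under bright lamps. I can expect an increase of about 200%, which students will see without a ruler.

That means I have no need to lower the intensity or give the plates a cool start. I'll do my normal rehearsal with wild type at both temperatures, since our lamps may not give exactly that figure.

For the class, I'll sow matching plates, divide them between the cabinets and photograph them with a scale on day seven. Students will trace the hypocotyls, report the mean at each temperature, and express the difference as a percentage of the cool mean. Their handout will list day length alongside intensity, because the result depends on both. I'm booking the cabinets as specified.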